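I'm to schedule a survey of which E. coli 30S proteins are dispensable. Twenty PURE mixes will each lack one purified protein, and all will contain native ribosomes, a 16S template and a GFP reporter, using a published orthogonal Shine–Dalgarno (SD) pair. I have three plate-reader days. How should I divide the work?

An omission test relies on output vanishing when an essential part is missing. If an intact second route remains available, output survives and the part looks optional. Native ribosomes are that second route, held off only by an SD I haven't tried. I could end up calling an essential protein dispensable.

Day one therefore goes to measuring leak in our PURE: native ribosomes, no 16S template, and the orthogonal reporter against a normal one. I can't borrow the answer, because labs report everything from nothing to about a tenth of normal expression.

I'll leave a cloning gap afterwards. If the pair leaks, complementing both the standard strong SD and the anti-SD may get me to background, around 2%. It needn't keep new subunits off other messages, only native ones off GFP. That pair depends strongly on bS1, so I'd interpret that omission separately. The survey gets the remaining days, once any replacement has passed the same leak test.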